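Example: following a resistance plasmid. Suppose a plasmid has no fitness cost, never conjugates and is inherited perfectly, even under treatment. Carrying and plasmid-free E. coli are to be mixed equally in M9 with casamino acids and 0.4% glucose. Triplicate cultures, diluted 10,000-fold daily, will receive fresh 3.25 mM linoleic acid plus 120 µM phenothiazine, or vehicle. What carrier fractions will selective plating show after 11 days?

The carrier fraction can change only if cells gain the plasmid, lose it, or grow and survive differently. Linoleic acid is used to inhibit conjugation and phenothiazine to promote plasmid loss, but here there is no transfer to block and inheritance stays perfect. The compounds could slow growth, but with no plasmid cost under treatment they would slow both populations equally.

The daily bottleneck could introduce drift. However, a culture at roughly a billion cells per millilitre still passes on about 100,000 cells per millilitre, giving cumulative drift of only around half a percentage point for a 1 mL culture. Eleven days also amounts to about 146 generations, enough for a beneficial mutation to start pulling an individual culture one way. That could widen the scatter late on, but it would not consistently favour carriers or non-carriers from the same background.

You should therefore expect about 50% carriers in both treated and vehicle cultures on day 11, measured as colonies on selective plates divided by those on non-selective plates. The treatment will not clear this plasmid, because neither of the processes it targets is available to it.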